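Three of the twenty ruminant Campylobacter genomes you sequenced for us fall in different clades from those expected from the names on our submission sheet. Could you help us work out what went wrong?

Yes. My best bet is that the genomes are right and the original names are wrong, because biochemical identification of Campylobacter is unreliable, but a mix-up at either lab needs excluding. Where the three landed is the quickest clue.

1. If they sit cleanly within a close relative, suspect the original identification. Hippurate-negative C. jejuni passes for C. coli, and C. hyointestinalis resembles C. fetus. Within C. fetus, subspecies venerealis, especially biovar intermedius, can pass for fetus on the standard 1% glycine plate because it can tolerate up to 1.1%. Compare each with type strain genomes, taking average nucleotide identity above 95 to 96% as the same species, and rename accordingly. Subspecies fetus and venerealis need a core SNP tree instead. If you repeat the glycine test, use several concentrations and require growth above 1.1% for fetus, checking that cutoff with genetically typed controls.

2. If they occupy each other's expected places, or contradict a clear bench result, suspect a swap. Compare your tube labels and sheet with our plate map and index assignments, looking for neighbours or a shifted row. Near-identical genomes from unrelated animals can reveal a duplicated sample. Relabel only after independent confirmation.

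3. If they sit on long branches or between clades, suspect mixed cultures or poor data. Warning signs are assemblies well above 2 Mb, CheckM contamination over 5%, mixed MLST alleles or depth below about 30-fold. These need purifying and resequencing.

4. If identity and quality are fine, suspect the tree. Public references can be mislabelled, and a distant mapping reference distorts placement, so rebuild each species separately with type strains.

Please send us the three sample IDs, their expected and observed clades, and how they were named, so we can check our records and the reads. Meanwhile, streak your original stocks and test several colonies by MALDI-TOF or species PCR, running the PCR on any leftover submitted DNA too. A stock that matches the genome points to the name, while one that matches your sheet points to a swap or contamination afterwards.

If that doesn't settle it, or the disagreement is only at subspecies level, resequence from fresh single colonies, and hold those three out of your analysis until then.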